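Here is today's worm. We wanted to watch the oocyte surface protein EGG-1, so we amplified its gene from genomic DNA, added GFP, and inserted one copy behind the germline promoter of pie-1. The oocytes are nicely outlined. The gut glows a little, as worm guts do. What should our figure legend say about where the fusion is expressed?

Predict from the whole construct, and measure that gut before writing "autofluorescence." We kept the native introns, and introns can carry enhancers. Even a single-copy germline transgene encoding an oocyte protein can be expressed in intestine, possibly through intronic GATA-factor sites, although that mechanism is unproven. So image age-matched untagged worms with identical settings and subtract their mean gut intensity. Is the remainder larger than the variation among those controls? Is it specific to the GFP channel, and present in independent insertions? If so, your legend should include the intestine.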